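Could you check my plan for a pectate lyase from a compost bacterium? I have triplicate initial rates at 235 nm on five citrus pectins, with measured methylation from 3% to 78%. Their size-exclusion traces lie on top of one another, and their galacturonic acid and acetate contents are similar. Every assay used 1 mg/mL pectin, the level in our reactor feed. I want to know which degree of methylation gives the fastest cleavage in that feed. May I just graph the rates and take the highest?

Yes, graph rate against measured methylation, with error bars, and take the highest, treating differences within error as ties. That reading becomes unsafe when pectins differ in chain length, because many lyases work faster on shorter chains and a fragmented product can look like the preferred one. Your traces coincide, so size cannot explain the ranking and needs no adjustment. Rankings can also shift with concentration, since methylation often moves Km more than Vmax, but you measured at the concentration you will use. Report the result as the optimum at 1 mg/mL.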